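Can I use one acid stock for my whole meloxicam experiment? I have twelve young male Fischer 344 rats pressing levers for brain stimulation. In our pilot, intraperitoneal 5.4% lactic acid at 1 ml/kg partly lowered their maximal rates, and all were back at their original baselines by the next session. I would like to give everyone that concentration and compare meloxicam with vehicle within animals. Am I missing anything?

Best answer: One stock is fine. A common concentration becomes risky when a cohort includes both sexes. Fischer 344 females may need only a third as much as males, and 5.4% can suppress their responding for at least two weeks. Support for that difference is sparse and inconsistent across labs, so check it with low starting concentrations if you ever add females.

Your rats are all male, and you already have a partial, reversible effect. Counterbalance meloxicam and vehicle, keep your routine baseline checks, and run the paired comparison as planned.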